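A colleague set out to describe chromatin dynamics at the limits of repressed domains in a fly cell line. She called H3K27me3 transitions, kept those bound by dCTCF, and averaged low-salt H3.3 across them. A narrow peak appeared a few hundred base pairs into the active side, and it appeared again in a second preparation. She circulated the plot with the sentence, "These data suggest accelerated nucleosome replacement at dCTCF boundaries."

Review: The plot can stay, but the sentence should go. Even "suggest" is too much, because the likely direction is the opposite one. Although H3.3 and replacement agree over the genome as a whole, incorporation of newly made histones at dCTCF boundaries is lower than in the chromatin alongside. A second preparation simply reproduces the same proxy.

With her present data, she should write, "Low-salt H3.3 is enriched on the euchromatic side of these boundaries. We did not measure replacement, but available metabolic labeling points to a local decrease at this class of site."

To go further, she should plot CATCH-IT labeling and nucleosome density from the same cells on her oriented coordinates, and compare the H3.3 peak position with both flanks. GAGA factor sites, where labeling and H3.3 climb together, provide a positive control. She should also include non-boundary dCTCF sites and test whether sparse nucleosomes account for any trough. This check is worthwhile because the reversal is known only from average profiles in one cell line.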